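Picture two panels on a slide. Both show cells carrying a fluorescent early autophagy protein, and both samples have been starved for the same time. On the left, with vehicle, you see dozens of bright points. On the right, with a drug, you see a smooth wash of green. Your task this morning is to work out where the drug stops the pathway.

Most people would count the points and announce that recruitment has failed. But think of a crowd holding candles. Gathered together, they make a bright patch, and scattered across town, they vanish into the background. Proteins scattered over tiny, stalled membranes can vanish in the same way while still being bound.

So before you name the step, treat more material exactly as you did for the microscope, and include an uninduced control. Homogenize it cold without detergent, keep some lysate, and spin down the membranes. Blot the lysate and both fractions for several early proteins. Express each pellet signal relative to a membrane marker, and divide the drug value by the vehicle value. Then ask a separate question on a urea gel: was ATG8 lipidated?

Emptier pellets with steady totals suggest trouble arriving or staying. Equally full or fuller pellets with less ATG8–PE suggest that the proteins arrived and then stalled. If lipidation survives too, suspect assembly. Remember, though, that a pellet mixes many membranes and sometimes aggregates, so those stalled structures are still an inference.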